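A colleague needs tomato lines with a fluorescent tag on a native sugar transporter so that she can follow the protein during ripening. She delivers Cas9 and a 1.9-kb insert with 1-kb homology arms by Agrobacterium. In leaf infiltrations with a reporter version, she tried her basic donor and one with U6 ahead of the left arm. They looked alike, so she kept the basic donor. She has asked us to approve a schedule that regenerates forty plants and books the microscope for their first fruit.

The schedule depends on recovering a knock-in, and a promoterless donor may give none even among a hundred plants. Before settling for it, she should try U6 at the other end.

Her null result applies only to a left-end promoter reading forward. Where that does nothing, a right-end U6 reading backward can raise knock-in roughly fourfold. Nor does her insert's length justify changing promoter class. Polymerase III may stop early, but the aim is to open the donor duplex, which may not need a complete transcript.

I recommend this revision.

1. Prepare three matched donors: promoterless, U6 outside the left arm reading forward, and U6 outside the right arm reading antisense to the insert. Put guide sites around each whole module to release it from the T-DNA.
2. Infiltrate leaves with identical nuclease and guides, using an intron-containing, in-frame reporter. At two days, divide each activity by the promoterless value. Do at least three independent experiments and advance the best design.
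3. Consider staggered-cutting vCas9 and tethering. To tether, flank the donor with piggyBac terminal repeats and fuse integration-defective piggyBac transposase to the Cas9 C-terminus, since an N-terminal fusion cuts poorly. Do not multiply the separate gains when budgeting.
4. Regenerate ln(0.05)/ln(1−p) plants for a 95% chance of at least one event at frequency p. Assuming 3% means about 100 plants. Forty would suffice only above roughly 7%.
5. Sequence both junctions from outside the arms, confirm full-length insertion, and check segregation in progeny.

Support for the placement effect is narrow, and position has not been separated from orientation, so her own screen should choose the end. Crediting transcription for any gain would also take an inactive-promoter control. The microscope booking should wait until she has confirmed lines.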